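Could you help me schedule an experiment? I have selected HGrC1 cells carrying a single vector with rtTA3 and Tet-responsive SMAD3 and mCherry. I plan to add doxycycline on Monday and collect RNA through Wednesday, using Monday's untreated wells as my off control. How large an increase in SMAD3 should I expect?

Expect probably little increase, because Monday's cells should already express the transgene strongly. HGrC1 retains the Tet-Off activator tTA from its immortalization. It drives your promoter without doxycycline, and adding drug substitutes rtTA3.

That flat response is inferred, so check untreated mCherry now and pilot 0, 24 and 48 hours with and without drug. Inspect baseline ΔCt (transgene Ct minus reference Ct), then calculate induction as 2^(untreated ΔCt − treated ΔCt). If expression starts high, get your off control by moving to a cumate switch or a tTA-free host.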